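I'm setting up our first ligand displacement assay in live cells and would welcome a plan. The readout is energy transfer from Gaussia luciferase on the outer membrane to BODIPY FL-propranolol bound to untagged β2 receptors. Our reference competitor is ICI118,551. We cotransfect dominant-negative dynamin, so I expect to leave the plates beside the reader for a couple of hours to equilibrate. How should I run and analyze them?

Put the plates on ice for those two hours. Your signal tracks how many receptors are at the surface as well as how many hold tracer, and mutant dynamin does not prevent new arrivals. At room temperature, dilute ICI118,551 lifts the signal above tracer alone and spoils a sigmoid fit. Chilling restores the expected shape. Receptor externalization is only a suspected cause, and the evidence covers just this pair, so compare both temperatures for other competitors.

Transfect receptor, luciferase and dynamin constructs at roughly 20:1:5. Incubate with 300 nM tracer and your dilution series in HEPES-buffered saline, including tracer-only, tracer-free and saturating-competitor controls. Skip washing, add 5 µM native coelenterazine and immediately measure the 530/480 nm ratio.

After subtracting the tracer-free value, scale to tracer alone. Inspect the lowest doses for a repeatable rise, without deleting points or constraining it away. If the curve only falls, fit one site and expect an IC50 around 10 nM. Obtain Ki from IC50/(1 + [tracer]/Kd), using an ice-measured Kd. Verify equilibrium with a longer incubation, and report the temperature.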